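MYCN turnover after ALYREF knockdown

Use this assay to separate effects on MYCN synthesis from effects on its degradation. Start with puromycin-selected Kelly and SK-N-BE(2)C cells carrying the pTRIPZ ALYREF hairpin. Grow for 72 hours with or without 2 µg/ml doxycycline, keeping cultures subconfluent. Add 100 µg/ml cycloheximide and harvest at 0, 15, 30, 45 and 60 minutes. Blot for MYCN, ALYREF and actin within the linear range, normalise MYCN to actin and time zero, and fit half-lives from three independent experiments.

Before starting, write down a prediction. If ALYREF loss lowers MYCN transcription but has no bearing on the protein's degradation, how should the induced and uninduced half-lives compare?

Once cycloheximide stops synthesis, the blot follows the loss of existing MYCN. With approximately first-order decay, lower transcription reduces the starting amount without changing the fraction lost per minute, and normalising to time zero removes that difference. Your hour of sampling suits a protein with a half-life of roughly half an hour.

Doxycycline deserves a look because only one arm receives it. Besides inducing the hairpin and TurboRFP, it can partly inhibit mitochondrial translation, and three days of that could affect growth signalling upstream of GSK3 and FBXW7, which promote MYCN destruction. To mislead you, it would need to shift the half-life by roughly a quarter or more, given the precision of blots. At 2 µg/ml in well-fed, subconfluent cultures, a modest metabolic change is plausible, but that large a change in MYCN turnover is unlikely. Puromycin selection is shared by both arms and adds no comparable asymmetry.

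Cycloheximide also perturbs kinase signalling, but both arms receive the same brief exposure and solvent. Actin is far too stable to decline appreciably in that hour, so it remains a suitable denominator. The fainter MYCN bands after knockdown could flatten the fitted curve if they reached background, but even a halved starting level leaves roughly an eighth of the control's initial signal at 60 minutes, which is manageable within the linear range you specify.

Predict that the induced and uninduced half-lives will be the same within error in each line. Induced cells should show less ALYREF and less MYCN at time zero, with parallel decay on a semilog plot and overlapping curves after normalisation. Kelly and SK-N-BE(2)C need not match each other.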